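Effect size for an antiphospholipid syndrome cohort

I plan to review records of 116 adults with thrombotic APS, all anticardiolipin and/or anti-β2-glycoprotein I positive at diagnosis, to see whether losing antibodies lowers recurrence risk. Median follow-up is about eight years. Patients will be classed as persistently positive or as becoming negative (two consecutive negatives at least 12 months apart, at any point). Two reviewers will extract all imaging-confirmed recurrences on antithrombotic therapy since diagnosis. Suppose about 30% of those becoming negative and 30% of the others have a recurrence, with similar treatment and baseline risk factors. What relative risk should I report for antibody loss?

Dividing 30% by 30% gives 1.0, but look at what each percentage contains. Everyone starts positive, so your negative group contributes years of positive time, and any clots in those years are charged to antibody loss. Your comparison group contributes only positive time. That error affects one side and does not cancel with similar treatment or baseline risk.

It could be large, because loss may take years and recurrences can cluster early. As a rough illustration, take 40 patients who become negative halfway through eight years, with 12 recurrences, and 76 others with 23. You then have 160 negative and 768 positive person-years. If six of the 12 clots follow loss, the rate ratio is about 1.0. If only two do, it is about 0.3, and if nine do, about 1.7. All three give the same 30% in each group.

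There is also an opposing bias. Patients must survive and remain in follow-up long enough to record two negatives, so simply counting their post-loss clots over all their time since diagnosis would manufacture protection. Both events and time have to be assigned correctly.

You should not report 1.0 as the relative risk for antibody loss, and the right figure cannot be recovered from these percentages. Extract the dates of tests and clots, and fit a Cox model with antibody status as a time-varying exposure. Count everyone as positive until the second qualifying negative, and as negative afterwards, switching back if antibodies return. Report that hazard ratio with events and person-years in each state. With only about 35 patients having recurrences, expect a wide interval.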